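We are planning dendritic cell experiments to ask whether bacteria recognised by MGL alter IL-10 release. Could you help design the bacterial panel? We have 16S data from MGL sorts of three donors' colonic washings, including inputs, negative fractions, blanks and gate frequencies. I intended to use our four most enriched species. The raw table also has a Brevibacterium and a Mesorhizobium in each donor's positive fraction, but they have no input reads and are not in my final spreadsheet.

Your cytokine comparison depends on having confirmed binders, and the spreadsheet may omit some. Sorting can reveal cells that were too scarce to sequence beforehand. Although these two genera suggest skin and soil, their origin does not decide whether MGL recognises them. Build the panel as follows.

1. Return to the raw table and collect variants missing from the inputs but consistently present in positive fractions, starting with these two. Keep them as unranked candidates. Any enrichment value would mostly reflect your choice of pseudocount.

2. Look for them in the reagent and sheath-fluid blanks and in negative fractions with matching cell numbers. Move down those present at comparable levels. If the blanks are dirty, recurrence across donors is much weaker evidence.

3. Separately rank taxa found in all inputs and exceeding 0.1% in at least two. Average f × p / u over donors, where f is the positive share of events, p is relative abundance in the positive fraction, and u is relative abundance in the input. Make sure the scores do not simply follow u.

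4. Grow both the leading scorers and the surviving unranked candidates. Select by sequence variant, covering every species that a variant matches, because close relatives can differ in binding.

5. Stain the cultures for flow cytometry with an MGL dilution series that includes your sorting concentration. Run unstained and detection-antibody-only controls. Accept a strain only when 100 mM GalNAc and 10 mM EGTA each inhibit staining. An absence of staining leaves other strains and growth conditions unresolved.

6. Fill the panel with confirmed binders from either source, grown as they were for staining. Evidence on which source is more productive is thin, so let your assays decide.

When you write up the IL-10 work, identify any binders that were detected only after sorting. They can inform you about responses to MGL-binding bacteria, but presenting them as colonic residents would take independent evidence, such as targeted qPCR on the original washings.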